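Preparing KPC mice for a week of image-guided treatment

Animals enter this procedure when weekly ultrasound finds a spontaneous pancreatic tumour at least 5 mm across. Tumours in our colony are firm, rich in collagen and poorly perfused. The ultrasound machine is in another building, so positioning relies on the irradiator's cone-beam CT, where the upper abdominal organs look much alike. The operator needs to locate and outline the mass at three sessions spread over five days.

1. Inject Fenestra LC intravenously the day before the first session, beginning with the supplier's dose. This liver agent also accumulates in spontaneous KPC tumours, so do not dismiss it because they are fibrotic. Intravenous iohexol clears without enhancing them, and extra projections cannot separate them from nearby organs.

2. Wait about 24 hours. This is the step that matters most, because at one hour you will see mainly vessels and could wrongly conclude that the tumour takes up nothing.

3. Image at 60 kV and 0.8 mA with 1440 projections. Log roughly 6 cGy each time, since imaging adds to the animal's exposure.

4. Inspect liver, spleen and kidney first. The first two confirm a successful injection, while kidney provides the low end of the scale.

5. Identify the patchy mass by its form and location, and compare it with the ultrasound record. Its brightest areas can match liver, so intensity alone cannot identify it.

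6. Outline the dull areas along with the bright ones. Some tumour is no brighter than kidney and would be lost by thresholding.

7. Review the contrast at later sessions before giving more. One injection can serve for at least six days, although the edge becomes the most conspicuous part.

8. Verify uptake in the first few animals by scanning dissected tumour next to liver, spleen and kidney. The supporting evidence is slight and the mechanism unknown. Enhancement does not prove malignancy, and transplants, metastases and other lipid agents need separate checks.

9. Verify aim in a designated animal by staining for γH2A.X one hour after 4 Gy. Expect signal in tumour, none in spared kidney, and often some in adjacent duodenum.

10. If the advance injection was missed, give 250 µl of intraperitoneal iohexol and image about eight minutes later. It only outlines structures, so identify the mass from prior ultrasound. Repeat it every session because it fades in 30 to 60 minutes. Oral iohexol adds nothing.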